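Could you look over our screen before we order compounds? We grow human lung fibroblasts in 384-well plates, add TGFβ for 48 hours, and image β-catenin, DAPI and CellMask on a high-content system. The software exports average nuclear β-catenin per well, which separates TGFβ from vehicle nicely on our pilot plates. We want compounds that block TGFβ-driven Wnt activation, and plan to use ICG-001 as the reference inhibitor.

First, reanalyse the pilot for each cell's nuclear:cytoplasmic ratio, because you may have no Wnt activation to block. Fibroblasts given TGFβ can build up β-catenin in every compartment, including its "active" form, with no canonical transcriptional response. Your present readout could simply select compounds that lower abundance.

Use DAPI for the nucleus and the remaining CellMask area for cytoplasm. Subtract the corresponding secondary-only background from each mean, then divide nuclear by cytoplasmic signal. Export both intensities as well, and compare with vehicle within each independent run. Try a perinuclear ring wherever spreading changes.

Next, add APC and non-targeting siRNA wells to establish the assay window. Knockdown should raise both nuclear signal and ratio. If TGFβ brightens cells without raising the ratio, you have accumulation without enrichment and should rethink the screen.

Experience varies among labs, and weak or brief activation might escape this measurement, so check your cells with a serum-matched TOP/FOP reporter before ordering.

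Finally, assess ICG-001 with that reporter. It acts on transcription and may leave the ratio unchanged.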